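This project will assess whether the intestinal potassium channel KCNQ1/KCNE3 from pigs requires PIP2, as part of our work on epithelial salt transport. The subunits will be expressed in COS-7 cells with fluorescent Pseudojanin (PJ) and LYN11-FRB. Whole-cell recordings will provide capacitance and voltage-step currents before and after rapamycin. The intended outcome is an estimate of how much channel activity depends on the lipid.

The primary analysis will compare current density between groups before any rapamycin is given. PJ is constitutively active and, with its anchor, can almost eliminate a sensitive current such as KCNQ1/KCNE1 without induction. Normalising each cell to itself would conceal that loss. Findings vary among laboratories, so we will determine whether it occurs in this preparation.

**Groups.** Channel-expressing cells will receive no further construct, dead PJ plus anchor, PJ plus anchor, or PJ alone. The 5-phosphatase-only and 4-phosphatase-only variants, each with anchor, will separate PIP2 from PI4P effects.

**Inclusion.** We will select 10–25 cells per group by fluorescence. No minimum current will apply, since that would exclude the most inhibited cells.

**Primary outcome.** End-of-pulse and peak tail currents, recorded two minutes after break-in, will be divided by capacitance. At each voltage we will calculate:

Basal inhibition = 1 − (mean test density / mean dead-control density).

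Dead-control and PJ-alone cells will also be compared with channel-only cells. Comparing PJ with and without anchor will estimate the anchor's contribution.

**Decision rule.** If baselines match, rapamycin after/before ratios will be tested against time-matched dead controls. If baselines are depressed, we will report the depression and attribute any rapamycin response to the residual current only. Should too little remain for acute experiments, we will consider a voltage-sensitive phosphatase. Lower or shorter PJ expression may help, but will require a new baseline comparison.

**Verification.** Surface and total channel protein will be measured, with an export blocker as positive control, to distinguish silent channels from absent ones. Membrane localisation of a PIP2 reporter will not count as evidence of an intact baseline, because it can persist while current is suppressed.

**Interpretation.** Basal lipid depletion will be an inference from currents. It would suggest low apparent PIP2 affinity without measuring it.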